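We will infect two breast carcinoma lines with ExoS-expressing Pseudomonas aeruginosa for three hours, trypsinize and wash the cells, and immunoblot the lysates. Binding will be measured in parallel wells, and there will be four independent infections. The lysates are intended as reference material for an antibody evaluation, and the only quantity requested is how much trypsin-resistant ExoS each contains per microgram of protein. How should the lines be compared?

The analysis will use ordinary densitometry. We will load equal protein, confirm with a dilution series that the bands fall in the linear range, subtract background and normalize each band to a total-protein stain. A cell-free ExoS control will confirm that the digestion removes exposed protein. We will calculate the between-line ratio for each infection and summarize the four ratios with their geometric mean and confidence interval.

More would be needed if a stronger band were to be read as more injection from the cell surface. In the rat carcinoma pair MTC and MTLn3, about equal binding accompanies several-fold differences in both bacterial uptake and protected ExoS. A claim about delivery therefore calls for separate counts of internal and external bacteria.

Our requested quantity, however, is the protected ExoS in the lysate. It counts toward that quantity however it arrived, so an uptake difference could not make the answer wrong. We will use the blot alone and report protease-protected, cell-associated ExoS per microgram of protein.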